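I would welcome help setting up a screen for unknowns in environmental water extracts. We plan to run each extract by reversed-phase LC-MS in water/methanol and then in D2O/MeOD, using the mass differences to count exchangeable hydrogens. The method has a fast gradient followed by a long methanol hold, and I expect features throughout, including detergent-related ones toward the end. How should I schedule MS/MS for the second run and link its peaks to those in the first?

Treat the gradient and the hold separately, and give most of your attention to the hold. Copying retention times works during a fast gradient, but long-tailed anionic surfactants from the hold can elute up to about 10 min earlier in D2O/MeOD. They collect as taller, sharper peaks near the gradient's end, where their usual windows miss them. This occurs on Kinetex C18 EVO with 0.1% formic acid, in standards and river extract, for alkylbenzenesulfonates, alkyl sulfates, dialkyl tetralin sulfonates and long-chain perfluorinated acids. Its reach to other columns, additives, matrices and surfactant types remains unsettled, so check your own system.

1. Give gradient peaks a 0.4 min window at their normal times, since they seldom move more than a few tenths of a minute. Review unmatched features by hand.
2. Before scheduling anything late, inject dodecylbenzenesulfonate and a late-eluting neutral compound in both eluents. Use unscheduled full scan and a long hold, and extract the predicted masses from start to finish to measure each shift.
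3. If the surfactant comes forward, try acquiring and matching every late feature from about 2 min before the gradient ends until after its normal time. Keep that later boundary because some compounds early in the hold do not move. Examine the 3 min following the gradient first. These limits are a starting suggestion, to be reshaped around your standards.
4. Find displaced surfactants in the samples by searching full-scan data by mass and following each homologous series. In negative mode, an acid with one exchangeable hydrogen has the same m/z in both runs, because ionization takes away its only deuterium.
5. Rerun the two standards for every new lot of MeOD. The cause of the shift is still open, and ionic impurities in the solvent are one possibility.

Whenever a late surfactant lacks a partner, search back into the end of the gradient before you record it as absent.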